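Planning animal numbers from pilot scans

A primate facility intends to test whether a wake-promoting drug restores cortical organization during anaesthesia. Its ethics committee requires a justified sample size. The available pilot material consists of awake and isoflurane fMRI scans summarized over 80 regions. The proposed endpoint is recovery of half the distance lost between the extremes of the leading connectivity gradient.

Most analysts would feed a default gradient estimate into a power calculator. However, normalized angle similarity with 10% of connections retained can obscure contraction, inflating the animals apparently required. Designate the cosine kernel at 10% density beforehand, confirming that its graphs remain connected. Repeat the calculation using normalized angle at densities of 10%, 50% and 90%. Alpha contributes little and can remain 0.5. List each pipeline's standardized effect and implied sample size, basing the request on the designated one. Because evidence favouring cosine is limited, examine any disagreement before committing animals.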